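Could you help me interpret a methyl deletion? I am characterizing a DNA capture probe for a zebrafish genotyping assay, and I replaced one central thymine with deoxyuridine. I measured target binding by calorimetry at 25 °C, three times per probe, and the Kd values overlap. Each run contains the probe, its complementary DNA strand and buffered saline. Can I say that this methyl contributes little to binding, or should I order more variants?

You can use the data you have. An unchanged uracil Kd is ambiguous when a protein binds the site, since it may distort the DNA and offset a lost methyl contact. That calls for a cytosine versus 5-methylcytosine comparison, plus footprints with and without protein. Your binding partner is a complementary strand, and uracil pairs with adenine just as thymine does. Calculate 0.59 × ln[Kd(U)/Kd(T)] in kcal/mol, attach the uncertainty from your replicates, and report that the methyl's contribution to hybridization is too small for your assay to resolve.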